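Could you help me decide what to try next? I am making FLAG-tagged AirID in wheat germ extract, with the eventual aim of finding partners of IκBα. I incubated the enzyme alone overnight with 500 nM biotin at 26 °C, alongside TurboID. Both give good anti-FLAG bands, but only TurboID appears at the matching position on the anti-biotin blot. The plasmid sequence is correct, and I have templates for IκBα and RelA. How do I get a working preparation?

You may already have one. Active unfused AirID gives no detectable self-biotinylation band, whereas TurboID was evolved by selection for self-labelling. Your two lanes therefore cannot tell you whether AirID works. Keep the preparation and measure what it does to other proteins.

1. Use your anti-FLAG blot to confirm expression and mark where the enzyme runs. Repeat this for each new construct.
2. Incubate AirID with biotin, ATP and an AviTag protein that runs well away from it, for example at 60 kDa. Include a reaction without enzyme. Biotin appearing on the substrate only with enzyme demonstrates catalysis. It does not demonstrate proximity labelling, since wild-type BirA does the same. Do not rely on TurboID as the positive control here, because it may fail to label this substrate.
3. Make AirID–IκBα and mix it with RelA for one hour at 26 °C. Add 500 nM biotin, incubate for three hours and look for an anti-biotin band at the size of RelA. This is the result your project depends on.
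4. In parallel, replace the fusion with unfused AirID in one reaction and replace RelA with a non-interacting protein in another. Add a binding-defective mutant if you have one. Run a no-template extract to identify endogenous biotinylated bands, and settle on a time at which RelA is clear while the controls stay near background.

If the AviTag protein is labelled but RelA is not, check binding, move AirID to the other end of the bait and consider whether RelA presents accessible lysines. If neither is labelled despite good expression, suspect the enzyme, biotin or ATP.

You may also see biotin on AirID–IκBα itself. Fusions can become labelled, so that would be consistent with the blank you saw for the free enzyme.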